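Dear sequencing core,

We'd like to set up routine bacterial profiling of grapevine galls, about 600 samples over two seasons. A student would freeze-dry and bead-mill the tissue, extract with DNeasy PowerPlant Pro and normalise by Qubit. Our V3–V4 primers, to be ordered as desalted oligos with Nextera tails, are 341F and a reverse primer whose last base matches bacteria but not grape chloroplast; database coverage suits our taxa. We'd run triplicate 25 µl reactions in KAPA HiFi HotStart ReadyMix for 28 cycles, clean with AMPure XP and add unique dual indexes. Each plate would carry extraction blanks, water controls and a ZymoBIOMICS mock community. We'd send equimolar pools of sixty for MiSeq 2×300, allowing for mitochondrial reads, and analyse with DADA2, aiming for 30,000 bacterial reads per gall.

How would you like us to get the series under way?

Before we book any runs, let's trace a gall extract through the workflow. Grape tissue brings polyphenols and polysaccharides that can inhibit PCR, but the chosen kit is designed for such material. Qubit will mostly measure plant DNA, so bacterial input will vary, although that is tolerable for relative profiles and the blanks will expose reagent contamination. Paired 300-base reads should overlap adequately across V3–V4, and sixty samples per run gives us roughly 200,000 to 300,000 pairs each. That leaves room for mitochondria, provided chloroplast is really excluded.

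That exclusion rests on one mismatch at the reverse primer's 3′ end, which works when the polymerase stalls there. KAPA HiFi, however, has a strong proofreading exonuclease, whose job is to remove a mismatched terminal base and carry on. Ordinary desalted oligos have no protection against it. Once the primer is trimmed and extended on chloroplast DNA, the product amplifies along with everything else, though labs have had mixed results on how much chloroplast returns this way. Plastid templates can greatly outnumber bacterial ones in galls, so many samples could fall well short of 30,000 bacterial reads.

Would our controls warn us? The mock community and blanks contain no grape chloroplast, so they would look fine, and the host amplicon is too similar in size for AMPure to remove. Filtering after DADA2 cannot recover the lost depth. We could switch to a non-proofreading Taq, but that sacrifices fidelity when we can instead make the primer resist trimming.

We would therefore start with one change and one check. Please order the reverse primer with phosphorothioate bonds at its last three or so 3′ linkages, keeping KAPA HiFi. Then let's sequence a handful of representative galls with protected and unprotected primers, confirming that the bacterial share supports pools of sixty before we process the series. I am quite confident that the unprotected primer risks heavy chloroplast carry-through, but less sure how completely one protected mismatch will suppress it.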